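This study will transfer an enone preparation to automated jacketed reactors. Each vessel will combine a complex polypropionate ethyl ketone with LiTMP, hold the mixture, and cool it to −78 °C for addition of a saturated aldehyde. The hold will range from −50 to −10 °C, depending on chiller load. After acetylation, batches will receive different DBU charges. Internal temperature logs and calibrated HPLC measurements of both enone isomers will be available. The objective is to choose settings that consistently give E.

The primary analysis will plot final Z fraction, Z/(E + Z), against each vessel's peak enolization temperature. DBU charges will be compared only among batches with matching thermal histories, because elimination may preserve differences created two reactions earlier. For planning, we will assume roughly 25% Z above −30 °C, even after recooling, and very little with a −50 °C ceiling. The intervening range is poorly characterized. We will therefore verify the effect with deliberately cold and warm holds, each taken through identical eliminations, and provisionally specify −50 °C for 20 minutes.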